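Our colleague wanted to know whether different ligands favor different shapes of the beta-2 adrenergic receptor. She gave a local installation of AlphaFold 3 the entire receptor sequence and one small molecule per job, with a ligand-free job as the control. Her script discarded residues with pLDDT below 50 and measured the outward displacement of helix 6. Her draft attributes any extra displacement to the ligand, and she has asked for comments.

The filtering comes too late to protect this comparison. This receptor has a long, disordered C-terminal tail, which AlphaFold 3 can place in the cavity normally occupied by G protein. The helices are predicted together with that substitute partner. Her script then erases the evidence while keeping any displacement it caused. The ligand-free control does not settle the matter, because insertion need not be equally common in every job.

She should reopen the unfiltered files and compare models with and without an inserted tail. She should then repeat every job, including the control, with a sequence ending shortly after helix 8, using 20 seeds of five models each. Helix 8 should remain folded, and moving the cut a few residues should leave the conclusions intact.

The size of the bias is not established, so her own comparison of long and short inputs will be the best guide. Ligand differences in the shortened receptor deserve testing with a conformational sensor, although the fraction of open models is not an equilibrium population.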